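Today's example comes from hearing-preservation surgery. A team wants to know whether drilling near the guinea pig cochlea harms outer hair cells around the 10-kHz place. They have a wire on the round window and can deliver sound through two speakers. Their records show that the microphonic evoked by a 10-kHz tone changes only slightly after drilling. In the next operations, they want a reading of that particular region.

A small overall change cannot clear the drill, because healthy cells elsewhere keep contributing voltage. We can single out a region by briefly saturating it with one tone and measuring what vanishes from the response to another.

Begin with the saturating tone, or suppressor. It decides which place we examine, so it belongs at 10 kHz. Then set the measuring tone, or probe, near 4.8 kHz.

Why so low? A probe near 10 kHz would peak in our region, and around a traveling-wave peak the phase turns so fast that one group of cells offsets the next. The lower tone passes through with little phase change, so the cells act together. In chinchillas, the recovered signal is roughly 18 dB below the whole microphonic with adjacent tones near 4 kHz, and roughly 8 dB below with octave spacing. Support for those values is modest and does not extend to guinea pigs, so try both spacings at several nearby frequencies first.

Next, give each tone its own speaker, starting the probe at 30 dB SPL and the suppressor at 55. Resist turning up the suppressor, as that may blur the location and disguise lost gain.

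Record the probe alone and the pair. Extract amplitude and phase at the probe frequency, and subtract the paired response from the lone response as complex numbers.

For a signal D dB down, collect 2 × 10^(D/10) times your usual averages in each condition to preserve signal-to-noise. With independent noise, that means about 13-fold for 8 dB and 125-fold for 18.

Repeat the baseline, and halve the difference to estimate noise. Accept signals at least 6 dB above it that repeat within about 5 dB. Should you extend the probe below 2 kHz, suspect neural contributions wherever phase slopes steeply.

Lastly, sweep at a constant ratio before and after drilling. Graph the change against suppressor frequency, and see whether it lines up with another ratio and with compound action potential threshold shifts.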